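A flat-mounted retina with normal cell density can be mistaken for one that has lost no cells. Dissection trims away the sparsely populated rim, however, raising the average over what remains while lowering the total count.

Genomes can mislead similarly. Keeping only positions read successfully in nearly every individual removes many variable ones, because these fail most often, and the population looks too uniform. In both cases, preparation has taken a distinctive share of the thing being counted.

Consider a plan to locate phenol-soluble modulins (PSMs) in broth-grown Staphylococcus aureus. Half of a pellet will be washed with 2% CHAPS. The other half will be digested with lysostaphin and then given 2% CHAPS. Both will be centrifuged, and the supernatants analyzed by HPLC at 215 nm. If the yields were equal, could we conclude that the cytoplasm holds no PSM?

The inference treats a supernatant as a whole sample, although anything attached to sediment goes uncounted. The digest's debris corresponds to the retinal rim and the rejected positions. Peptide lost there could cancel peptide released from inside, making the cytoplasm seem empty.

Lysis before CHAPS can in fact yield less PSM than washing alone, possibly because liberated proteins or lipids adsorb the peptides. Equal yields would therefore leave the intracellular amount unknown. Do not label the cleared lysate "total" or subtract the wash from it. Report extractable surface PSM from intact cells, washed with 2% CHAPS or 6 M guanidine hydrochloride.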